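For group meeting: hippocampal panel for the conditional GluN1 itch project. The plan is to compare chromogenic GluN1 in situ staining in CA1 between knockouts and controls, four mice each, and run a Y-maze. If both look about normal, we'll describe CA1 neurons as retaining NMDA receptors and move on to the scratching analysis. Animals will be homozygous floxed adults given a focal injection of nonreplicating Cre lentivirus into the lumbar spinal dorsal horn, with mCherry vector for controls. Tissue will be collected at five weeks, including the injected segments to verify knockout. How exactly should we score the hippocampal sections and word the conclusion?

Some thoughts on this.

The first thing to settle is whether Cre could reach CA1. A nonreplicating lentivirus injected into lumbar dorsal horn should mostly transduce cells near the needle. Some uptake by axons is conceivable, depending on the envelope, but CA1 does not project to the lumbar cord, and the vector cannot spread onward across synapses. Leakage into cerebrospinal fluid would be heavily diluted and is very unlikely to transduce many pyramidal neurons. With Cre delivered to adults, there is also no germline or developmental recombination to consider.

Could the readouts hide a loss? Chromogenic staining can miss scattered negative cells among crowded positive neighbours, and Y-maze performance can survive a partial hippocampal deficit. That would matter if mosaic deletion were plausible, but here it lacks a credible route. Four mice per group is reasonable for a gross specificity check, though it cannot establish close equivalence. The injected segments will also show whether your method detects loss where it should occur.

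I would go ahead as planned, and I am confident CA1 will be spared. Take three or four matched dorsal hippocampal sections per mouse, process both groups together, and stop development before saturation. With the scorer blinded, outline the CA1 pyramidal layer, measure background-subtracted optical density, and note any unstained patches. Average to one value per mouse and show all eight points, with representative images beside the spinal sections.

If the results are as expected, you could write: "GluN1 mRNA staining in CA1 and Y-maze performance were comparable between Cre-injected and control mice (four per group), consistent with CA1 neurons retaining NMDA receptors after focal spinal deletion." That reflects that you measured transcript and behaviour, with receptor retention as the inference. Then move on to the scratching analysis.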